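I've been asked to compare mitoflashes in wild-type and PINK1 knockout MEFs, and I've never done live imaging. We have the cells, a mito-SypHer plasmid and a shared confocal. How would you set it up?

I'd record SypHer together with the membrane potential dye TMRM. A flash is a pH response to a brief depolarisation, and a knockout can lose the response while depolarising normally. Evidence for this is mixed, so check that around 90% of depolarisations bring a flash in a wild-type pilot with the facility manager.

1. Seed passage-matched cells on glass-bottomed dishes, transfect at about 60% confluence and image 24 to 48 hours later. Electroporate if lipid transfection is poor.

2. Use phenol red-free medium at 37°C with 5% CO2, or HEPES if there is no gas. Load 20 nM TMRM for 30 minutes and leave it in. Let dishes settle for 15 minutes.

3. With a 40x or 63x oil objective, excite SypHer at 488 nm (collect 500 to 550) and TMRM at 561 nm (collect 580 to 640). Start below 1% power, with the pinhole near 2 Airy units and no saturated pixels.

4. Record both channels at 512 by 512 pixels, one frame per second, for three minutes. Lower the power if cells bleach or events increase during recording.

5. Image about 20 moderately bright cells per genotype on each of at least three days, alternating coded dishes with identical settings.

6. In Fiji, find abrupt, reversible TMRM drops exceeding baseline noise, then score each for a simultaneous SypHer rise. Report the fraction with a flash, plus depolarisations per minute per mitochondrial area, since PINK1 loss can alter the network. Treat days as replicates.

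Check that knockouts hold enough TMRM to reveal drops, and take a 488/405 ratio snapshot after each movie to check for resting pH differences. Finish the pilot with 20 to 30 mM ammonium chloride, which should brighten the 488 signal and confirm that the sensor works.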